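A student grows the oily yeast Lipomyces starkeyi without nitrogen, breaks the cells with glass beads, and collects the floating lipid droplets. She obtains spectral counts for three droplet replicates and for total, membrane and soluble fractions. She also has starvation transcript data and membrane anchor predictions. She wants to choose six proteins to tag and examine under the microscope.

**How should she rank reproducibly detected proteins?** She should divide counts by length, normalize to each sample's summed quotients, and average the droplet replicates. Obvious contaminants aside, high abundance alone qualifies a candidate.

**Should a known coat protein's enrichment set her cutoff?** No. In crude preparations, genuine coat proteins can be unenriched against every control. An abundant marker and intact, stained droplets justify proceeding.

**Should induction or anchors override abundance?** No, because true residents can lack both. This ranking rests on limited algal evidence, so she should verify each fusion against a neutral lipid stain.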